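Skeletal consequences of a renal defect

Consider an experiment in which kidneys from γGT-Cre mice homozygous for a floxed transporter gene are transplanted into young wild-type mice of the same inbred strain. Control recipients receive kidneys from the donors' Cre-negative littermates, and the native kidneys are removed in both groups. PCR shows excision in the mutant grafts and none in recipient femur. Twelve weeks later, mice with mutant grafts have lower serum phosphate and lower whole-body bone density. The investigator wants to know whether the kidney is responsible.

The difference can be attributed to the graft, and an ordinary comparison of the two groups is appropriate.

Attribution is harder when the measured animal itself carries both γGT-Cre and the floxed gene. This driver can recombine in the spine while long bone tests negative, and malformed vertebrae could then alter body length and whole-body density without help from the kidney. Such animals need a separate spinal excision assay and inspection of their vertebrae and tails.

Here, however, the skeleton belongs to a wild-type recipient. Its vertebrae and spinal cord developed with neither Cre nor a floxed allele, so there is no spinal deletion to look for.

Proceed by fitting density against donor genotype, with sex and any pretransplant density measurement as covariates. If one donor supplied two recipients, account for that pairing. Report the difference with its confidence interval. Compare graft function between groups, as in any transplant experiment, since uneven surgical injury could also affect bone. Then use urinary phosphate, parathyroid hormone and FGF23 to explore how the graft changes mineral balance.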